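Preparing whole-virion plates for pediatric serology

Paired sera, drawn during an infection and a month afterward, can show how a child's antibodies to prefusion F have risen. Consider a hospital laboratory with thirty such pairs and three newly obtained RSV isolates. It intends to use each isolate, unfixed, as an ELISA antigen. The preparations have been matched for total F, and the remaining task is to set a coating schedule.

Hold and coat each new isolate at a controlled 20 °C, and use the plates immediately. One to two hours in PBS is a reasonable, though unvalidated, starting point. Customary overnight refrigeration is risky because many clinical isolates are less stable at 4 °C. Within a day, a sensitive one can lose much of its prefusion signal without losing total F, so matched preparations may cease to be equivalent antigens. A slower decline occurs at 20 °C, which is why coating should be brief.

Before adopting a longer schedule, test every isolate at both temperatures at 0, 12 and 24 hours and at the planned duration, counting any cold purification. Measure background-subtracted AM22 binding (P, prefusion F) and palivizumab binding (T, total F) in at least triplicate. Retention is P/(P + T) divided by its time-zero value. Select the highest retention with adequate T, and keep to same-day coating if neither overnight option remains near baseline. Include both antibodies on all plates, since the conformational evidence is narrow and may not extend to virions on plastic.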